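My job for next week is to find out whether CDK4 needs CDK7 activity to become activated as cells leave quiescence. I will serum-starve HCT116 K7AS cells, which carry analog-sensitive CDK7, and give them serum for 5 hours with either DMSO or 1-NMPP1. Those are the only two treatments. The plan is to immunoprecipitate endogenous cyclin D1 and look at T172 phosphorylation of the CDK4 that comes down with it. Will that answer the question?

Before I commit to one antibody, I should think about when a cyclin D1 pull-down misleads. It does so with palbociclib in these same cells. CDK4 T172 phosphorylation and kinase activity persist in the cyclin D1 pull-down while falling in the p21 pull-down, a difference that repeats, although the blots are unquantified. With that drug I would run both pull-downs and judge the dose by phospho-pRb in lysate.

My only inhibitor, though, is 1-NMPP1, which acts on the analog-sensitive CDK7. Inhibiting CDK7 in this line removes phosphorylated endogenous CDK4 from cyclin D1, cyclin D3 and p21 pull-downs alike. The pools agree, so a second antibody would use up lysate to give me the same answer.

I need only the ordinary precautions. I will match the DMSO, start from equal amounts of protein, and blot for total CDK4 in each precipitate so that poor recovery cannot pass for lost phosphorylation. I am going ahead with cyclin D1 alone, and I will read a loss of T172 phosphorylation as reduced CDK4 activation.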